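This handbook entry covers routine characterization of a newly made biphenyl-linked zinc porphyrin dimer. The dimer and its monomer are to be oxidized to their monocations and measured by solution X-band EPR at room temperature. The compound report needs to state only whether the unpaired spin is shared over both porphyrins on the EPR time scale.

The report asks about sharing and requires no rate. Explicit, ENDOR-derived proton couplings matter when fitting hopping rates, where nitrogen-only exchange simulations can fit poorly. The ordinary comparison suffices here.

1. Fit the monomer with four nitrogens to establish the reference coupling and width.
2. Simulate the dimer with eight nitrogens at half that coupling, because sharing halves each ring's average spin.
3. Compare the envelopes, since averaging narrows them by up to √2.
4. If the simulation matches and the envelope narrows, report the spin as shared on the EPR time scale.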